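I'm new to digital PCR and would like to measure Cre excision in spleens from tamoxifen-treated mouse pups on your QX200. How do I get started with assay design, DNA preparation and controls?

Start with a duplex assay that measures loss of the floxed region against a two-copy reference. You will need an allele map showing both loxP sites.

- Design a FAM probe assay between the loxP sites, with a 70 to 150 bp amplicon, and pair it with a HEX reference such as Rpp30 or Tfrc.
- Extract DNA from 5 to 10 mg of frozen spleen using a column kit with RNase, and quantify by Qubit. Spleen is rich in DNA and easily overloads columns.
- Use about 30 to 50 ng per 20 microliter reaction in ddPCR Supermix for Probes (No dUTP), with 900 nM primers and 250 nM probes. Add 2 to 5 units of a restriction enzyme that cuts neither amplicon.
- Include water, treated Cre-negative floxed littermates as the unexcised baseline, and untreated Cre-positive pups from a separate litter to measure leak.

Make your first run a 55 to 65°C annealing gradient on control DNA. Choose the temperature that best separates positive and negative droplets, and require at least 10,000 droplets per well.

For flox/flox mice, the excised fraction is one minus the target/reference ratio, after normalizing that ratio to the Cre-negative controls. A ratio of 0.2 therefore suggests 80% excision. Whole spleen averages all cell types, so sort first if your driver is lineage restricted.

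This ratio cannot resolve a few percent excision, and undercounts if excised DNA persists as circles, so confirm at each induction age with a calibrated assay across the recombined junction. If you give one maternal dose after the first week, merge enough wells to measure 1% excision (about 100 junction-positive droplets). Kidney can read that low, though spleen may differ.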